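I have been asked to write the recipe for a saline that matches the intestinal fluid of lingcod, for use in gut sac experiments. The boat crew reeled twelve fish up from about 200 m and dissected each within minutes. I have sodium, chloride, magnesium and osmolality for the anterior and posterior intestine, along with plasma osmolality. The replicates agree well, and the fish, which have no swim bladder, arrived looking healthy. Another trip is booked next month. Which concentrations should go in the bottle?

Above all, I need next month's fish brought home alive, so that I can base the recipe on animals recovered at bottom temperature. Even without a swim bladder, a few minutes of being towed upward probably forces seawater into the gut. That raises anterior Na⁺, Cl⁻ and osmolality and dilutes Mg²⁺, so a saline copied from my spreadsheet could contain several times too much sodium. The close replicates prove little, since every fish came up the same way.

I will put most of the catch straight into chilled, aerated seawater and dissect a few on deck as a capture-affected comparison. Nobody knows the shortest adequate recovery, so I will sample from about nine days onward and look for a plateau. Each fish gets at least four days without food or handling first. Then I will take blood, euthanise, drain the segments separately and remove solids, treating both groups alike.

Before weighing any salts, I will confirm that each recovered fish's gut osmolality nearly matches its plasma. I should also note that my recipe describes fish at surface pressure.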